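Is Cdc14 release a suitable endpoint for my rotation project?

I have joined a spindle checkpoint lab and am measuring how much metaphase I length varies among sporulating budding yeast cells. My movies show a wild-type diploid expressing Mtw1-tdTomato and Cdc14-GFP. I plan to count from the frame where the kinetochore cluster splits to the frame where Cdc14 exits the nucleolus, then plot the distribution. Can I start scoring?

Yes, you can. Cdc14 becomes misleading in mad1Δ and mad2Δ meiosis, where it often exits before the kinetochores split and anaphase I must be read from bulk Rec8 loss instead. Your cells are wild type, so release reliably follows splitting and remains a reasonable anaphase marker.

Choose one definition of release and use it for every cell. Subtract the splitting time from the release time, then plot those durations as planned. State your frame interval, since it limits how much variation you can resolve. Your current strain is sufficient.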